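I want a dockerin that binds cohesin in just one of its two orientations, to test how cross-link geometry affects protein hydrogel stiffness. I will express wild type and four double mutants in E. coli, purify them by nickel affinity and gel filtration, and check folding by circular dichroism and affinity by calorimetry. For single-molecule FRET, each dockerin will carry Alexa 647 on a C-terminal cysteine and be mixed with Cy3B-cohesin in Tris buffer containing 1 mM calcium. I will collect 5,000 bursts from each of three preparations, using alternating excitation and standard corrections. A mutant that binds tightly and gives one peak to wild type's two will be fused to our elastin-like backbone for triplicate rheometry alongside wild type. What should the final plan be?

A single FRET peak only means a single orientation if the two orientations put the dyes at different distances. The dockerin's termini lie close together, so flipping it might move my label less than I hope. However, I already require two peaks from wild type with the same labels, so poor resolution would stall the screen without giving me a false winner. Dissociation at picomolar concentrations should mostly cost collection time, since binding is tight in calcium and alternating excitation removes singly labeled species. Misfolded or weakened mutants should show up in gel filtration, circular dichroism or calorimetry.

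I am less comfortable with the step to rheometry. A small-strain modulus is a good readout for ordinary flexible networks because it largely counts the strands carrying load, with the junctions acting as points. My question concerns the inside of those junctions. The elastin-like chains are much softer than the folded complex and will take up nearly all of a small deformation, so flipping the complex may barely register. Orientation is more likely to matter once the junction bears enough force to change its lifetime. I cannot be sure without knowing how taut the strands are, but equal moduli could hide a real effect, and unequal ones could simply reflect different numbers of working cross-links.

Either reading also assumes that the junctions have the orientation I selected, so I need to ask what changes between the screen and the gel. One thing is that Alexa 647 disappears. It sits in a different place against cohesin in each orientation and might help a mutation suppress one of them. Without it, that orientation could return. Wild type might tolerate the same penalty and still show two peaks, and calorimetry would report tight binding either way. Until I measure it, the unlabeled mutant's mixture is unknown.

FRET will therefore only nominate candidates. Before making fusions, I will have them and wild type examined by single-molecule force spectroscopy, both labeled and unlabeled, requiring that wild type's two orientations give distinguishable traces. I will choose the mutant on its dye-free proportions and call it merely biased if a second population persists. Its triplicate gels will then be compared with wild type's, finishing each measurement with an amplitude sweep to look for effects under load.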